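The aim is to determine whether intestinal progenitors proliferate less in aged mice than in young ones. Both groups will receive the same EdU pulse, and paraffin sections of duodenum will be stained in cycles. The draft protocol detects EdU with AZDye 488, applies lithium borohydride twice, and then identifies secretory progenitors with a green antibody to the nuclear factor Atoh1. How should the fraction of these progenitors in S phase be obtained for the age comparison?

Begin with what the camera records. In the Atoh1 round, a nucleus has green intensity G = B + M + R, where B is background, M is marker signal, and R is residual EdU signal. The usual analysis assumes that bleaching makes R zero. In paraffin sections of mouse intestine it does not, because EdU clicked with AZDye 488 stays bright through two treatments.

A labeled nucleus without Atoh1 is therefore called a progenitor whenever B + R exceeds the threshold. Whether it does depends on the imaging settings and on how low the threshold must be to capture real Atoh1 staining.

Let N be the number of true progenitors, E the number of those with EdU, and F the number of other cells miscalled through carryover. The desired fraction is E/N. Every miscalled cell has EdU, so the measured fraction is (E + F)/(N + F), which is pushed toward one. Because F depends on how many other crypt cells are replicating, it need not be equal at both ages. An age difference could thus be exaggerated or hidden.

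The remedy is to make R zero in the image that defines progenitors. Moving Atoh1 to another channel achieves this. With a green antibody, acquiring it before the click does so too, which gives the following procedure.

1. Stain for Atoh1 with a nuclear counterstain, and image both age groups at matched settings.
2. Bleach in 1 mg/mL lithium borohydride for 15 minutes.
3. Confirm that Atoh1 fluorescence is absent at the settings planned for EdU, and repeat with fresh reagent if necessary.
4. Click EdU, which remains detectable after borohydride, and image the same fields.
5. Keep all subsequent stains out of green.
6. Align the rounds, count N from the first image, and count E among those same nuclei.

Calculate E/N for each mouse from images taken in this order, and use those values to compare young and aged animals.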